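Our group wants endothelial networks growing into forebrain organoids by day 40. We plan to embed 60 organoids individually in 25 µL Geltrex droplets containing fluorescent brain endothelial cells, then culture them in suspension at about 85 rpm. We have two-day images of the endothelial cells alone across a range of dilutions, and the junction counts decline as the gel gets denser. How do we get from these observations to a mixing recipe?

Consider where each measurement comes from. A plate junction forms when cells meet within gel. An organoid junction can form later, after the gel has degraded and the expanding tissue has met the cells. A low plate count therefore places no firm ceiling on the organoid count. Denser gel delays delivery, but it can still deliver.

Next, write usable yield as the fraction of droplets surviving multiplied by the fraction of survivors with adequate networks. The plate omits the first factor and poorly predicts the second. At 60%, branching is good but droplets readily break. At 95%, vessels are sparse and interrupted. Both factors are workable at 80%, which makes it the starting point.

For gel fraction f, a droplet needs 25f µL of Geltrex and 25(1 − f) µL of suspension. Holding the mixture at 2,000 cells per µL requires a stock of 2/(1 − f) million cells per mL. With f = 0.8, mix 20 µL of gel and 5 µL of stock at 10 million per mL on ice.

The supporting evidence is narrow, so estimate both factors at neighboring concentrations with your own lot, organoids and shaker. Lower f only if organoid networks fall short and softer droplets last.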